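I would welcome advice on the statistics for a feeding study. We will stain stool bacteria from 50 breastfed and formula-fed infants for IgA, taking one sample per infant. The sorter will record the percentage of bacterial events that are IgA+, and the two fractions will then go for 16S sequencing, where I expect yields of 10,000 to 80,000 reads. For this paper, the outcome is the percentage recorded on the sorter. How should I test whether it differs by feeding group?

You can treat this as an ordinary cytometry comparison. Unequal reads become a concern when the outcome is the sequence-based IgA Index, whose overall profile varies with the raw imbalance between fractions despite rarefaction. Your percentage is recorded before any library exists, so read depth cannot affect it.

Keep the staining protocol and bacterial gate consistent, set the IgA+ threshold with an appropriate negative control, and run a buffer blank to assess background events. Include both feeding groups on each staining day, and have the gating done without knowledge of group.

Take one percentage per infant, since the infant is your unit of replication. Plot those values, then fit percentage ~ feeding group + staining day + age + sex. Inspect the residuals, and use a logit transformation or beta regression on the proportions if values crowd toward either end of the scale.

Report the feeding difference with its confidence interval, and leave sequencing depth out of this model.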